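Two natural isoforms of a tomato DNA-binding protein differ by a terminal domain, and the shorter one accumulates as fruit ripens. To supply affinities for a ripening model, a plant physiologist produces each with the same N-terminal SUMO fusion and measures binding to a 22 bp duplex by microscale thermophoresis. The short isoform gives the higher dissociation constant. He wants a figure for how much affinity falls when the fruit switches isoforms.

Consider a simplified protein that binds through either its terminal domain, with association constant A, or a shared surface, with constant B. The long isoform's affinity is A + B and the short one's is B. Hence

R = KD(short)/KD(long) = 1 + A/B.

Now let SUMO leave only a fraction f of the shared surface's affinity:

R(tagged) = 1 + A/(fB).

When A dominates, the long isoform barely notices, while the short one bears the whole penalty. Identical fusions can therefore inflate the ratio, and checking the long isoform alone would miss it.

Whether this happens here must be measured. Cleave both fusions and purify away SUMO, protease and uncleaved protein, or else move the tag to both C-termini. Refit the affinities. If R(tagged)/R(untagged) differs from one beyond replicate scatter, the original figure was biased.

Longer DNA also permits simultaneous contacts that this model omits, and can even reverse the ranking. Run the comparison at 20, 40 and 60 bp with constant buffer and GC content, and give the ripening model the untagged ratios with their lengths.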